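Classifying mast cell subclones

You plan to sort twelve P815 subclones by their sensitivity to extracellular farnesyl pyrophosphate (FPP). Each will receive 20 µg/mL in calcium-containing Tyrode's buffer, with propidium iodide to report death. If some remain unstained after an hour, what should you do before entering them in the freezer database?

1. Withhold the label "resistant", because P815 killing can demand several times more FPP in Tyrode's than in saline with calcium added last. Whether buffer composition or order is responsible remains unknown.
2. Wash subclones and parental cells into calcium-free saline with dye. Limit KCl to 5 mM, since high potassium protects.
3. Apply 0–60 µg/mL FPP for ten minutes, spanning the likely threshold.
4. Bring CaCl₂ to 2 mM, which killing requires, and read for an hour.
5. Record resistance only where a subclone survives doses that kill the parental cells.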